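A helper T cell bearing both CD25 and CD127 is usually conventional when found in blood. In breast tumours, such cells can resemble regulatory T cells, possibly through conversion, so the blood rule inflates the apparent kinship between the lineages.

Likewise, OX40-Cre mice, used to delete genes in activated and regulatory T cells, also delete them in epidermis, and T cells can be blamed for disease that starts in skin. Both labels cover more than their reputations suggest.

**Worked case**

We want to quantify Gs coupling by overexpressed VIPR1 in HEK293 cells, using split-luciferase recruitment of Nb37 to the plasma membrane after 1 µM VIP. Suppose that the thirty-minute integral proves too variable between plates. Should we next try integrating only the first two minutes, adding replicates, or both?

Again, one label decides identity, and anything else that it marks will swell the count. Nb37 corresponds to the surface markers or the Cre line, and Gs to the intended cells. The extra contributor, which analogy alone could not name, is Gq/11. Its signal here is fast and brief, so a shorter window would overstate Gs further, however many replicates were added.

Nb37, like KB1691, reports Gq/11-dependent activity when a receptor engages both families. Pretreat half the cells with the Gq/11 inhibitor YM-254890 at 1 µM for 30 minutes, and half with matched DMSO. Keep it present while reading. Compare whole traces, then choose a window and replicate the response that survives inhibition.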